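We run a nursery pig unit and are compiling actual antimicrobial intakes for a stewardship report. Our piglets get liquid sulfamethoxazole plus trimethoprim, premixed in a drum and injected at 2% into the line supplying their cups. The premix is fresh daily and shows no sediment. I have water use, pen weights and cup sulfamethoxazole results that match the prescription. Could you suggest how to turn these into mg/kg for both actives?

You first need trimethoprim measured at the cups. Pumps and pipework can deliver a sulfonamide faithfully while supplying under a tenth of the intended trimethoprim, even from fresh, sediment-free premix, so the label's proportions could badly overstate intake. Evidence is sparse, and your formulation may fare better.

Assay both actives at several cups before refilling the drum and about 1, 4, 8 and 12 hours later. For each, multiply mg/L by litres drunk per kilogram in each interval and add up the day. Meanwhile, list trimethoprim as "not determined".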